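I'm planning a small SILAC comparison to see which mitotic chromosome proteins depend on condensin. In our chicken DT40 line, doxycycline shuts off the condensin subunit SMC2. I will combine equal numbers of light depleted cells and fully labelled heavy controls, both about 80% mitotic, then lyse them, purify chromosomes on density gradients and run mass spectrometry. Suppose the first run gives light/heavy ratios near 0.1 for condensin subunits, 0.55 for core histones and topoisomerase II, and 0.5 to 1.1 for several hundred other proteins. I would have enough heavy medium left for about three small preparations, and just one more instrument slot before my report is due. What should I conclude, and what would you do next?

My histones are at 0.55 although I mixed equal cell numbers, so I probably recovered about half as much depleted chromatin. Mitotic indices match, and incomplete heavy labelling would push the ratio upward, so neither explains it. Fragile chromosomes being lost during purification would. Relative to histones, condensin is about 0.18, topoisomerase II is unchanged, and the others run from 0.9 to 2.

It is tempting to say that only condensin is lost and many proteins are gained. But why would the gains stop near a raw ratio of one, which is simply my input mixture? Doxycycline could alter some proteins, particularly mitochondrial ones, but has no obvious reason to produce that ceiling. Cytoplasmic contaminants would produce it. So would real chromosome proteins that come off and rebind after lysis.

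That last possibility troubles me most. Mixing early equalises handling, but it also bathes both sets of chromosomes in one pool of light and heavy protein. A protein that needs condensin could be soluble in my light cells, then exchange onto the heavy chromosomes in the lysate. It would read near one despite complete dependence. Condensin's low ratio does not reassure me, because light SMC2 is largely absent and cannot supply complexes for exchange. Core histones barely exchange, so they cannot test this either.

A repeat or label swap with the same shared lysate would reproduce the blind spot. Adding heavy extract to light chromosomes could demonstrate exchange, but would spend my last slot without identifying dependent proteins. Keeping the populations apart addresses the question directly, at the price of more preparation noise.

I am confident that condensin is depleted, but cannot yet call the other proteins independent or enriched, and exchange remains a suspicion. I will use the remaining medium for three small paired preparations, purify light and heavy chromosomes separately, and combine them only after denaturation, matched by histone content. Pooling them for the final run will average some handling variation without providing replicate statistics. Proteins that now fall well below the histones will go into my report as candidates for condensin dependence.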